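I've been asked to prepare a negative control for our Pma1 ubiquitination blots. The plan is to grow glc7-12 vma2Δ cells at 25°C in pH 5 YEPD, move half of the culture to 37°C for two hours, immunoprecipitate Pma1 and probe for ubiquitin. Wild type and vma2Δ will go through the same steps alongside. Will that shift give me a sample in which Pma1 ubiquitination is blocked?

The standard move is to warm a conditional mutant and take its protein as inactivated, and the weakness is that a temperature that is restrictive on one medium need not be restrictive on another. Rich medium at pH 5 lets the glc7-12 single mutant grow at 37°C. That would matter if I were identifying the allele by failure to grow, or attributing the double mutant's poor growth to heat sensitivity alone. With a different allele or buffer, I would want to compare buffered and unbuffered plates before trusting the temperature.

Here, though, the strain is glc7-12 vma2Δ and the readout is Pma1 ubiquitination. Two hours at 37°C blocks both ubiquitination and internalization of Pma1 in that strain, in this very medium. The single mutant's ability to form colonies doesn't change that. My blot also measures the relevant function directly, and the parallel vma2Δ culture will show what heat does when the phosphatase is normal.

I'll keep the pH 5 YEPD and do the two-hour shift as written.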